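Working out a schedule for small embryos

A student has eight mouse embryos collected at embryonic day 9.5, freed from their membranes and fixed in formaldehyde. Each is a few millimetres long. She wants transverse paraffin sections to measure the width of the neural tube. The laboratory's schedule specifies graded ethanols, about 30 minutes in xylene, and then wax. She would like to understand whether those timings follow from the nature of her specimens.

Wax replaces xylene, which must first replace alcohol. Clearing therefore has to last until the slowest region has exchanged its solvent, while excess exposure risks brittleness.

In early Xenopus embryos, that region may be the densely packed yolk, which would explain why 12–16 hours in xylene reportedly improves their sections. These are mouse embryos, whose cells hold no such yolk, so the argument for a long soak does not apply.

The standard schedule follows. She should dehydrate fully, clear for about 30 minutes until the embryos are translucent, and embed as usual.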